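A hurried chemist who finds a byproduct after hydrogenation will blame over-reduction. Yet reducing a nitro group on a phenolic morphinan, a type of drug scaffold, over palladium in hydrochloric acid can give an amine that has gained chlorine. The mechanism is unknown.

Protein chemists can be misled when returning copper and zinc to the enzyme SOD1. Activity recovers, but free cysteines can be oxidised along the way, which may explain a resistance to aggregation otherwise credited to the metals. Both treatments do their job while producing a form nobody ordered. Keep them in mind when bringing us requests like this one.

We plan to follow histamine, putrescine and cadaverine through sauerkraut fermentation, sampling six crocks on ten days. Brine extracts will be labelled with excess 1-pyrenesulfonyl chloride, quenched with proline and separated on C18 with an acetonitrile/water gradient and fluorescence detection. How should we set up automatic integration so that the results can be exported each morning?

An integration template assumes that you know what each analyte becomes during preparation. When a reactive treatment has several possible outcomes, the expected product represents only part of the starting material, and its relatives get other names.

Here labelling is the treatment, and histamine's imidazole ring is the likely counterpart of the phenol ring or the cysteines. A template allowing one peak per amine would discard histamine signal and might credit some to a neighbour, distorting your fermentation curves. The chemist can change acids, but you can keep your reagent and count its products.

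Fully labelled histamine can give three widely separated peaks, all with the same doubly labelled mass and the excimer fluorescence of paired pyrenes. Putrescine and cadaverine give one each. Before building the template, run each amine alone against a reagent blank, exciting at 350 nm and detecting near 486 nm. Assign a window to every histamine peak that grows with concentration. Expect the last just after cadaverine, and adjust the gradient until their resolution reaches 1.5. Then have the software sum the histamine windows in standards and samples alike.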